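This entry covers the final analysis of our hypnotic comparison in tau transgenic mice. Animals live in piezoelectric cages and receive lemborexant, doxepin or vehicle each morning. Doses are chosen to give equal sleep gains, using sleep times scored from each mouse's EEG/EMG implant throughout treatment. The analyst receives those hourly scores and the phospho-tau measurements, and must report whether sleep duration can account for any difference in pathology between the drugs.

1. Use the sleep scores as supplied. False matches arise when sleep is inferred from stillness and breathing, because a sedated, awake mouse can pass for a sleeping one. These scores come from EEG/EMG, which distinguishes those states, so they need no piezo correction or additional validation cohort.
2. Summarize total, NREM and REM sleep per mouse for each lighting phase, because daily totals can conceal shifts in timing. Subtract the vehicle means to obtain the gains.
3. Compare the drugs directly on total and NREM sleep. Treat them as matched when the confidence intervals exclude differences that are substantial relative to the gain, since similar means alone can reflect noisy data.
4. Compare phospho-tau between groups with the mouse as the unit, because sections from one brain are not independent.
5. If sleep is matched and pathology differs, report that duration alone is insufficient to explain the difference. Stop short of calling the effect independent of sleep, because equally long sleep can differ in depth.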